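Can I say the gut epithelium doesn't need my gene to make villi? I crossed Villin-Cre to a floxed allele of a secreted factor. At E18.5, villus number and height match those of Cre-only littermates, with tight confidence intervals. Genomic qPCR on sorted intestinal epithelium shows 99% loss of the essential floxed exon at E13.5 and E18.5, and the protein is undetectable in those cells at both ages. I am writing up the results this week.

Yes. An early, standard driver can leave enough undeleted cells to hide a defect that another driver, even a later one, reveals. Until loss is verified, a negative result describes only that genotype. But you measured 99% deletion before villi emerge, so at least 98% of cells are null, and the protein is gone. Write, "Epithelial expression is dispensable for villus number and height at E18.5." Experience with drivers is mixed across labs, so check each new driver and allele pairing as you did this one.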